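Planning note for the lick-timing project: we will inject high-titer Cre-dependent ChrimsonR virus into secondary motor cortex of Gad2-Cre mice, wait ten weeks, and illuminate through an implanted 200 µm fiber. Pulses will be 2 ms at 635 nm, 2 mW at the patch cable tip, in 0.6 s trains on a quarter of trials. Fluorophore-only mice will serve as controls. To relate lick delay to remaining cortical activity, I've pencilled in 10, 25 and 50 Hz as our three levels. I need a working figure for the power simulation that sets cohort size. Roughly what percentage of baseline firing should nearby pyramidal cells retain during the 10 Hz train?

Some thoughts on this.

My first instinct is that 10 Hz is the gentle level. The light is on for only 2% of the train, and if each pulse silences pyramidal cells for 20 to 30 ms, they should retain 70 to 80% of baseline firing. But that requires inhibition to end soon after the light does, so could it instead bridge the 100 ms between pulses?

Two milliwatts across a 200 µm core is about 60 mW/mm² before coupling losses. Even half of that is strong drive, and red light penetrates well. Ten weeks of high-titer expression should give large photocurrents, and ChrimsonR closes slowly, with a time constant around 15 ms. A current that starts far above threshold could keep interneurons firing for tens of milliseconds, so each flash probably evokes a burst. Gad2 also recruits all the major interneuron classes together, which favors GABA spillover and GABA-B inhibition lasting well over 100 ms. Meanwhile, the cortex loses the recurrent excitation it needs to recover.

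Would anything preserve firing? Interneurons inhibit one another, but direct optical drive this strong should largely override that. Desensitization and synaptic depression should be only partial over six pulses. Rebound spikes are possible, though they require inhibition to lift before the next flash. Sustained suppression fits this preparation better than brief gaps do.

I would therefore simulate nearby pyramidal cells retaining about 10% of baseline at 10 Hz, with a plausible range of 0 to 30%. I am fairly confident of strong suppression and less sure of the exact figure. The risk is that all three frequencies sit near the floor, leaving almost no range of activity to relate to lick delay. Before fixing cohort size, I would record from two or three mice at the full expression time and lower the light power until three distinct levels emerge.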